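Can tissue signal growth without growing? Stretch an isolated mouse muscle in buffer containing glucose and amino acids, and its growth signalling switches on with no detectable rise in protein synthesis. In complete culture medium both rise, possibly because of some nutrient as yet unidentified. More generally, a convenient sign of activity can survive conditions too poor for production.

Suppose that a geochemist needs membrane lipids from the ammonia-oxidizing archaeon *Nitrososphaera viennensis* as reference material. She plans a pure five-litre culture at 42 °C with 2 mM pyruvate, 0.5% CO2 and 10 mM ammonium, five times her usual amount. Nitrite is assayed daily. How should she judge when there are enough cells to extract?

Like the muscle, her culture is given its obvious fuel, while the remaining supplies are taken on trust. Nitrite, the product of ammonia oxidation, corresponds to the signalling, and new cells to the protein. If division stops while oxidation proceeds, she will harvest less lipid than nitrite promises.

Unlike the muscle physiologist, she has a specific ingredient to adjust. Pyruvate is consumed as it destroys the cells' peroxide, so demand for it follows ammonia oxidation, and a shortage probably explains such plateaus. She should provide at least half as much pyruvate as ammonium, here 5 mM, a working recipe whose exact minimum is unknown. She can calibrate cells against nitrite early on, but should choose harvest day from direct counts.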